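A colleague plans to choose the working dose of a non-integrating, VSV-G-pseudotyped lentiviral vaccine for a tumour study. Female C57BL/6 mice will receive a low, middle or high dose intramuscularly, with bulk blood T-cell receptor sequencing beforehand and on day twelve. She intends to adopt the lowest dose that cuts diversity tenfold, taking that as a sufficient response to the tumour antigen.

This rule could select a dose that produces no antigen response, because a first injection of empty vector can itself cut diversity about tenfold. She should pair each dose with an equal dose of empty vector, produced and administered identically. Within each pair, she should compare the summed frequency of clonotypes above 1% and the use of each β-chain V and J segment, allowing for variation between mice. I recommend revising the plan so that only changes beyond the matched control count towards choosing the dose.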